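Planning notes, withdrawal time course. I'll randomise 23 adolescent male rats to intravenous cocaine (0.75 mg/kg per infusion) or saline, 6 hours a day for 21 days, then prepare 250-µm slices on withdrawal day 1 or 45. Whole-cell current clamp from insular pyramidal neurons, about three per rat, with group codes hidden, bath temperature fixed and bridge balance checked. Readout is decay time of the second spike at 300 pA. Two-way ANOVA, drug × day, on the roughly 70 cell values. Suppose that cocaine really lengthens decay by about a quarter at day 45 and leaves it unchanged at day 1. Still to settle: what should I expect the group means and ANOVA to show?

I have about six rats and 17 or 18 cells per group, so my first concern is that cells from one rat share its history and slice preparation. That doesn't systematically shift the means, but it makes a cell-level ANOVA too confident. With three cells per rat and a within-rat correlation of roughly 0.1 to 0.3, my standard errors would be too small by a factor of about 1.1 to 1.3. That matters for a borderline p value, but the effect I'm supposing is real, so clustering wouldn't be manufacturing it.

I also wonder about age, since the day 45 rats are six weeks older and maturation can change spike shape. Each day has its own saline group, though, so a shared developmental shift goes into the day effect and leaves the cocaine comparison intact.

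To size the signal, I'll assume a rough cell-to-cell standard deviation of 15 to 20% of the mean. The day 45 difference then has a nominal standard error of about 5 to 7%, making a 25% increase roughly four to five standard errors, or three to four after allowing for clustering. The interaction is noisier because it involves all four groups, and comes to roughly two to three standard errors after that allowance.

So I expect similar cocaine and saline means on day 1, and a cocaine mean about 1.25 times saline on day 45. The ANOVA will probably show a drug × day interaction, with a clear cocaine difference only at day 45, although noisier cells could leave the interaction short of significance. A drug main effect may appear too, driven by that one group. I'll report the test using rat means or a random effect for rat, expecting the same pattern with somewhat larger p values.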